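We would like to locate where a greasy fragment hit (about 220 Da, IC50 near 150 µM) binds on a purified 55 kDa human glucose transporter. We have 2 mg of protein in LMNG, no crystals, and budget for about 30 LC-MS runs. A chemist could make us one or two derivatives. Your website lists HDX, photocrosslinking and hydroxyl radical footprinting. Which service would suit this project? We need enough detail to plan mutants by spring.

Photocrosslinking is the best fit, because it can identify a peptide and often a residue to guide mutagenesis. HDX needs high occupancy, often covers membrane helices poorly, and can confuse binding with a shift in transporter conformation. Hydroxyl radical footprinting shares that ambiguity, and detergent and concentrated fragment both scavenge radicals.

Ask your chemist for two diazirine derivatives, with the group at different positions that your SAR suggests are tolerated. Keep them small, since even a diazirine is a big change to a 220 Da fragment, and confirm that they still inhibit within a few fold of the parent.

We would start with 10 to 20 µg of protein per sample, 50 to 200 µM probe and irradiation near 365 nm, keeping LMNG low because micelles soak up greasy compounds. Allow about six runs to optimize coverage with chymotrypsin and trypsin, six to compare probes and controls without UV, four to titrate the better probe, twelve for triplicates of probe alone, two parent concentrations (up to 1 to 2 mM, if soluble) and a known inhibitor, and two for confirmation. Run the competition at the lowest probe concentration you can quantify. Your 2 mg is ample.

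Start synthesis now, as it is the likeliest delay, and check coverage meanwhile. Docking around the competed adducts should suggest five to ten mutants. A fragment this weak may fail to protect a real site, so keep uncompeted adducts as second choices if their labeling plateaus in the titration and they lie near a plausible pocket. If neither derivative is active, HDX with the parent is the fallback, though it would give you only regions.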